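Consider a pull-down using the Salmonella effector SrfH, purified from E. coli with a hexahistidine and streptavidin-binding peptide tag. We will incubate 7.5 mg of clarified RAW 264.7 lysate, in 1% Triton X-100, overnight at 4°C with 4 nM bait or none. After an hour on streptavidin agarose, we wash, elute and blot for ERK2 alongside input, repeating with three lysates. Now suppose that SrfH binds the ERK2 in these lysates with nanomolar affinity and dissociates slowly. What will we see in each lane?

The first thing to check is whether 4 nM bait can bring down enough to see. Assuming a volume of about 1 mL, you have 4 pmol of SrfH. ERK2 is fairly abundant, and 7.5 mg of lysate should supply roughly tens of picomoles, or tens of nanomolar. With nanomolar affinity, a substantial share of the active bait will be occupied. Even 10% occupancy gives roughly 17 ng of ERK2, which is ample for a blot, and slow dissociation will preserve it through the washes.

ERK2 could also come down on the beads, the tag or something carried over from E. coli. To obscure the result, that background would have to approach the specific recovery, which is unlikely for a soluble kinase in 1% Triton after washing. Your no-bait lane measures bead binding directly. It doesn't test the tag or contaminants, but there is no particular reason for either to bind ERK2 tightly at these concentrations. An unrelated protein with the same tag, purified the same way, would cover that formally.

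You should see ERK2 at about 42 kDa in the input, a clear band at the same position in the SrfH eluate, and little or nothing in the no-bait eluate, across all three lysates. Because the bait is limiting, most ERK2 will probably remain unbound, and the strength of the pull-down band relative to input will depend on the fractions you load.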